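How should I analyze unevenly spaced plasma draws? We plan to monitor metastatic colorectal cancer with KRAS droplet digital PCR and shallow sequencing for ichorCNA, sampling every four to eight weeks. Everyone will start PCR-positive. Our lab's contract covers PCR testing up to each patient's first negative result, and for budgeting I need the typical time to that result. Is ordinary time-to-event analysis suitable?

Best answer. Your event rests on one marker disappearing, which misleads whenever it is taken to mean that the marker's source has gone. KRAS-negative plasma can still show substantial genome-wide tumor signal, and ichorCNA would need a locally measured floor to help interpret it.

That may well happen in your patients, but it can't change your answer. The contract ends at the first negative report, whatever else the plasma contains.

So go ahead as usual. Count from enrollment to that report, censor people still positive at last follow-up, and treat death as a competing event. Read the median from the cumulative incidence curve, and tally assays per patient for the budget.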